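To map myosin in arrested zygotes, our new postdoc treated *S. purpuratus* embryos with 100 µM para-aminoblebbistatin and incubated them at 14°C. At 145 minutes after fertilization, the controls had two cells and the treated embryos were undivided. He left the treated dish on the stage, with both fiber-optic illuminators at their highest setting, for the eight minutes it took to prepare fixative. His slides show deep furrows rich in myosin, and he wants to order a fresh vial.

Replacing the stock is the standard response to a failed inhibitor, but it overlooks the fact that this block held until the dish sat under the lamps. Para-aminoblebbistatin's photostable reputation does not make that wait safe. Bright white fiber-optic light can free these embryos in 5–7 minutes with the drug left in place, and some may divide completely. He probably fixed recovering cells, and a new vial would be just as vulnerable.

He should rerun the experiment with the same stock and have the fixative ready beforehand. The culture should stay under foil throughout. He can confirm arrest by glancing at a disposable 200 µL sample in weak transmitted light, then fix the unexposed remainder in a dim room. Those embryos should show a broad equatorial band of myosin clusters.

To test the diagnosis, he should also repeat the eight-minute exposure on a small portion, keeping it at 14°C like the rest. The light is thought to inactivate the drug, but that is inferred from the embryos' behavior, and warming has not been ruled out.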